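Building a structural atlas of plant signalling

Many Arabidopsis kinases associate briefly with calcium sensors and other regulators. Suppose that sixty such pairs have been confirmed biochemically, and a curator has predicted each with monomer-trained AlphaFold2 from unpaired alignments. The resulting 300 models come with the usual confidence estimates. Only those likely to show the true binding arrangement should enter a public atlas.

Admission should rest chiefly on the energy between the chains. A misplaced regulator can be perfectly folded, so overall pLDDT reveals little. Interface pLDDT and pTM do better, and about equally well, but energy is more successful at telling approximately correct poses from wrong ones.

Begin by easing clashes with Rosetta FastRelax, constraining backbone and side chains to their original positions without ramping. Allow input side chains, extra rotamers (-ex1, -ex2), hydrogen optimisation and His/Asn/Gln flips. Then compute cross-interface energy with InterfaceAnalyzer and REF15, accepting about −16 Rosetta units or lower as probably correct. A pTM above 0.8 or interface pLDDT above about 84 strengthens an entry, although moderate confidence should not veto it.

Reports from different groups disagree, so compare the scores on related solved complexes. Set cutoffs by maximising sensitivity plus specificity, bootstrap by complex, and check that energy beats interface area among models with contacts. The advantage is not established for obligate complexes, AlphaFold-Multimer or ranking one pair's models, and a good score does not prove binding.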